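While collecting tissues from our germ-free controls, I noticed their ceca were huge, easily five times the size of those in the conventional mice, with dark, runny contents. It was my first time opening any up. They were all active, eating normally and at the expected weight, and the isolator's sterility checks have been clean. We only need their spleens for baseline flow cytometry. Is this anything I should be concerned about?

No, that's normal for germ-free mice. Without bacteria to break down mucus and fiber, these accumulate and hold water, so a cecum five times the usual size with dark, runny contents is expected. With healthy animals and clean sterility checks, go ahead with the spleens.

Take the spleen before moving the gut much, since the cecal wall is thin and tears easily. If you nick it, rinse the spleen in cold PBS and change instruments.

Report absolute cell counts per spleen alongside percentages, and avoid normalizing to body weight, which the cecum inflates. Somewhat fewer activated and memory T cells than in conventional mice would also be normal.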